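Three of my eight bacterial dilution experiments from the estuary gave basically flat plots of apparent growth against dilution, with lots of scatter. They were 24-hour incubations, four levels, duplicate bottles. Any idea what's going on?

My best bet is that grazing was too weak to resolve with eight bottles. A 10% error in each count gives about 0.14 per day of error in apparent growth, enough to hide a modest slope. Check the confidence intervals: if they include both zero and the rates from your other five runs, those experiments are inconclusive.

- Counting or mixing error is likeliest if duplicates disagree. Recount spare aliquots, and use each bottle's own initial count. Particle-attached cells make estuarine counts especially noisy.
- Small bacteria pass 0.2 µm filters and may grow at a different rate from the rest. Count each batch of diluent and incubate some alone. Initial counts plotted against seawater fraction should give a line through the diluent count, often around a tenth of whole water. Ignoring this carryover steepens the growth plot, so check your other five runs too.
- Growth may have varied with dilution, through carbon released by filtration or substrates running out. Sampling at 0, 6, 12 and 24 hours will reveal lags or plateaus.
- Grazers may have been saturated in rich water, which flattens the plot except at the most dilute end. Check whether these three had the highest bacterial counts.

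Next time, use triplicates at 5, 20, 50 and 100%, with gently filtered diluent, or put six bottles each at 10 and 100% for a more precise slope. If plots stay flat, try fluorescently labelled bacteria to measure grazing directly.

Report all three with their intervals, since dropping them biases mean grazing upward.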